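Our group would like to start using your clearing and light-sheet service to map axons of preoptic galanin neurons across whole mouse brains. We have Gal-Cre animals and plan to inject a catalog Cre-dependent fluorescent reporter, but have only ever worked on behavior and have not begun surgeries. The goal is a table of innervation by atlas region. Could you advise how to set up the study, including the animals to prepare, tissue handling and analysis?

Start with a pilot of two or three Gal-Cre mice and one Cre-negative littermate. Then plan eight to ten injections to get about six well-targeted brains, per sex if comparing sexes. As surgery is new to you, arrange approval and training, and practice with dye first.

I'd use AAV-CAG-FLEX-tdTomato, injecting 50 to 100 nl unilaterally at around 2 to 5 x 10^12 vg/ml, and wait four weeks. Section one pilot brain conventionally to check targeting and galanin specificity. Even with largely specific cell bodies, FLEX leak can label a few non-galanin axons. Co-stain that brain's target regions for galanin too, especially sparse or unexpected ones, and check by confocal that it lies within the labeled fibers. Inspect the same regions in the injected Cre-negative mouse. A synaptophysin reporter is better if you need to distinguish terminals from passing axons.

Perfuse with heparinized PBS until the outflow is clear, then 4% paraformaldehyde. Postfix overnight at 4°C and store in PBS with 0.02% azide. Avoid freezing or nicking the brains, since damage impairs atlas registration.

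For fine axons, I'd choose iDISCO+ with anti-RFP and a far-red secondary, imaging at roughly 2 microns per pixel with an autofluorescence channel for registration. SHIELD is better for preserving native fluorescence.

Register to the Allen atlas, segment axons with a tool such as TrailMap, and check against raw images. Your table should give axon density and fraction of total labeling by region, hemisphere and animal, excluding the injection site. Keep targets without galanin colabeling but mark them unconfirmed, since genuine axons can stain weakly. Before ordering virus, send us your target subregion and construct so we can confirm compatibility and scheduling.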